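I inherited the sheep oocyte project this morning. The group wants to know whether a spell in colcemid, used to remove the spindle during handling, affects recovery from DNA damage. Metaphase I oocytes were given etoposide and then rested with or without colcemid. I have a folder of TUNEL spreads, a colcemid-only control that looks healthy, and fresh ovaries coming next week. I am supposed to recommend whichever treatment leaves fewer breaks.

A break gives TUNEL signal only if the enzyme manages to label it, so fading could mean either fewer breaks or worse labelling. That worries me here. In mouse oocytes, damaged bivalents left to recover in nocodazole lose their shape and can end up fainter than repairing controls with much damage still present. If I just pick the faintest group, I might recommend the worse treatment. Blocked access has not been measured directly, and sheep in colcemid may behave differently, so I need to find out.

Does the healthy colcemid-only control help? It cannot settle this, because the disorganisation takes damage plus a missing spindle. A strong signal just after etoposide would not settle it either, since the change develops during recovery. I have to check the oocytes that were damaged and then rested in colcemid.

Today I can go through the folder and count cruciform bivalents. If that group is both misshapen and faint, I will report the decrease as probable under-detection. I cannot call its repair better or worse from these images. If structure holds up, TUNEL is still useful.

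Next week I need six groups: undamaged, freshly damaged and recovered, each with and without colcemid. I will spread some of each and score shape and SMC3 and SMC4 axes before looking at brightness. The rest go into alkaline comets, where lysis makes enzyme access irrelevant. Those pick up single-strand lesions too, so I need neutral comets before saying anything specifically about double-strand breaks.

Then I will work out the share of signal left, (recovered − undamaged)/(freshly damaged − undamaged), for each treatment, assay and replicate. Colcemid gets credit only if the comets agree. Lingering tails with faint, misshapen bivalents would mean TUNEL missed damage.

Finally, I will see whether colcemid weakens the rise in the chromosome-to-pole ratio of phosphorylated MDC1, and add a taxol group, where stable microtubules should mean less disruption.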